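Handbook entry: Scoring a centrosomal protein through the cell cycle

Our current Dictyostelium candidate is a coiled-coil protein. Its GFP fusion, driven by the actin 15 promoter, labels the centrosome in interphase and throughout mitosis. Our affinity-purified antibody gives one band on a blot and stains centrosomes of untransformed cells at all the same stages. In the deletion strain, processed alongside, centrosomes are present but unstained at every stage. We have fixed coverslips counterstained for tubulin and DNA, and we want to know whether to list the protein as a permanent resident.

Score the existing coverslips and take the staining at face value.

1. Establish what the conclusion rests on. A strongly expressed fusion and an antibody can agree for unrelated reasons, because excess fusion may linger at the centrosome while the antibody recognizes a permanent component of similar size. When those are the only data, timing requires movies of a knock-in at the endogenous locus. Here, deleting the gene removes the staining at every stage, so the signal in untransformed cells can be attributed to our protein at its native level.

2. Image the parent and deletion strains with identical settings. The deletion strain defines the background against which a centrosome counts as positive. Collect stacks through the whole cell so that an out-of-focus pole is not scored as negative.

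3. Assign stages from tubulin and DNA before viewing the antibody channel. This keeps the expected answer from influencing which cells you choose. Search specifically for mitotic cells, since they make up only a small part of a growing culture.

4. Measure each centrosome and subtract the nearby cytoplasmic background. Keep the stages separate, because a pooled figure would be dominated by interphase and could conceal a loss during mitosis.

5. Report the number of cells, the fraction positive, and the mean intensity with its standard deviation for each stage. Show the deletion control beside the parent so that readers can judge specificity for themselves.

6. List the protein as a permanent resident if the counts bear out the staining already seen. Structural proteins often do stay throughout the cycle, and genetically validated staining is good evidence of that. Mention the GFP images as consistent with the result, while resting the claim on the antibody. No new strain is needed to answer this question.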